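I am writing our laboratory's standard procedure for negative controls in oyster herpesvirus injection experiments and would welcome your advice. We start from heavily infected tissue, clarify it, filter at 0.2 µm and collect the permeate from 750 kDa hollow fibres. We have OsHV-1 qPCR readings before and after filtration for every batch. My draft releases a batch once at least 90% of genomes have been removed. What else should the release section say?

Replace the percentage with a survival requirement. Your membrane can transmit roughly 5% of OsHV-1, including infectious virions, despite their size. Such a batch would meet your specification yet could kill about as many oysters as your positive control.

Specify 500 kDa provisionally, since supporting data are limited. For each batch, record dose as permeate concentration times injection volume, and inject susceptible oysters with permeate, starting material or seawater. Release it only when the starting material kills and permeate survival matches seawater. Otherwise, refilter or reduce the cutoff and retest.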